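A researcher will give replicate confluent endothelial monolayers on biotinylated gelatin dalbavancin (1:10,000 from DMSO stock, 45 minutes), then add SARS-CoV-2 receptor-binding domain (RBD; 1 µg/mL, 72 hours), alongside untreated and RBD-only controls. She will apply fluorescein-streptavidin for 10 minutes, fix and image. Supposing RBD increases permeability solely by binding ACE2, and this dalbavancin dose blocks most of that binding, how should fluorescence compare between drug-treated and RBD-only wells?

The signal starts as fluorescein-streptavidin in the medium above the cells. Where junctions are tight, little reaches the gelatin in ten minutes, and the unbound tracer leaves when the wells are rinsed and fixed. Where junctions have opened, it reaches biotin and binds essentially irreversibly. The image therefore records how accessible the substrate was at the end of the 72 hours, with leakier monolayers appearing brighter.

One thing to consider is DMSO, which only the drug wells receive and which can alter endothelial barriers. A 1:10,000 dilution gives 0.01%, though, tenfold below the commonly tolerated 0.1% and further still below levels that disrupt membranes. Matching the vehicle in her controls is easy, but solvent is very unlikely to create or hide the difference.

The other is whether the drug could change the signal without changing the barrier, by intercepting tracer, covering biotin or dimming fluorescein. Dalbavancin recognises bacterial D-Ala-D-Ala and binds albumin, but it has no biotin-like group to compete for streptavidin and no appreciable absorbance at fluorescein's wavelengths. Any tracer lost to free biotin in the medium, or taken into cells during the short pulse, should be similar across wells. Albumin binding could lower free drug, but your premise already grants that this dose blocks most RBD binding.

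She should therefore see lower fluorescence in the dalbavancin-treated wells than in the RBD-only wells, with fewer and smaller bright patches between cells. The signal should approach the untreated baseline, perhaps remaining somewhat above it because the block is incomplete.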